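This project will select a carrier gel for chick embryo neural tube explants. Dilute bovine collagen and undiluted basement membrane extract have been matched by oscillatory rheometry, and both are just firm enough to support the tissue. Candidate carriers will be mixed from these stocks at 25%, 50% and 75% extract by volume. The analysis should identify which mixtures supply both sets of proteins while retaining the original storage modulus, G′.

**Expectation.** The 25% blend is the leading candidate. We expect the others to fall below both stocks, because dilution and lost fibril connectivity should outweigh reinforcement. Averaging the pure moduli would miss this, since stiffness falls faster than concentration.

**Primary analysis.** Selection will depend on each blend's measured G′, as evidence is sparse and the dip may move with collagen source. Using one extract lot, we will polymerise triplicates on the rheometer for 30 minutes at 37 °C and compare them with both pure gels at 1 Hz and 1% strain.

**Supporting analysis.** We will tabulate final concentrations and calculate Gc(1−f)^a + Ge·f^b from the pure moduli, Gc and Ge, and extract fraction f. Exponents will come from log-log fits to separate dilution series. Values above this unvalidated baseline will suggest reinforcement, and values below it interference. Confocal reflection will compare fibrils with those in equally buffer-diluted collagen.

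**Decision.** Softened candidates will be reformulated at fixed final collagen concentration, using a stronger stock, and retested.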